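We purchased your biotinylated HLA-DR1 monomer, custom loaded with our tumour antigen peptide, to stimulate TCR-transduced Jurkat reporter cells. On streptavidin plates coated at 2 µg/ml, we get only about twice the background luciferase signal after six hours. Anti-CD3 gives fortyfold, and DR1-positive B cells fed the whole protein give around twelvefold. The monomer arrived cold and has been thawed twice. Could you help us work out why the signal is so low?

The likeliest cause is too little effective stimulation from the plate, since monomer alone lacks the adhesion and costimulation that B cells provide. Your controls show that the reporter and TCR both work.

Try titrating monomer from 0.5 to 20 µg/ml, with and without soluble anti-CD28 at 1 to 2 µg/ml. Wash away unbound monomer, spin the cells down briefly, and read at six hours and overnight. If the signal plateaus low, try monomer on streptavidin beads, which often give better cell contact. Check CD4 too, as Jurkat lines vary and weaker TCRs depend on it.

The second possibility is that the loaded peptide differs from the one B cells generate, lacking a flanking residue or binding in another register. Check where yours starts, since some epitopes lose potency with fewer than four native residues before the nine-residue core. In the same experiment, pulse your B cells with 0.01 to 10 µM of that exact peptide, including any tag or linker. If its flank is short, titrate a natively extended version alongside. A good response to your peptide points back to the plate or monomer, while a poor one, or a clear gain from extension, suggests reloading with a longer, natively flanked peptide.

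Poor capture or damaged monomer is less likely, and two thaws alone are rarely a problem. An ELISA on coated wells with the conformation-sensitive antibody L243 will confirm captured, folded DR1, though not peptide occupancy. If that is weak, or the peptide works and beads still fail, please send us the lot number and results so we can review loading and biotinylation and discuss replacement.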